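Skimming, I'd have dismissed a proton current that reverses at the wrong voltage. But in small suppressor cells from mouse tumours, the currents are so tiny that electrical leak drags the reversal toward zero. Standard acceptance rules would probably reject many sound recordings.

Likewise, a vaccine antigen fused to an assembling peptide can show no particles yet raise strong antibody responses, possibly by assembling weakly in tissue. Requiring particles eliminates it before immunization. Both rules demand a sign that some real cases can't display.

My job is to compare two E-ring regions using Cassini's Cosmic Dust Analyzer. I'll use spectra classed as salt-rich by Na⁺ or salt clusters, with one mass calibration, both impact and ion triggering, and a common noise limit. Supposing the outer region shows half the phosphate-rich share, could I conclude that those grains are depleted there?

My class also relies on a sign that can vanish, so members with no substitute will be undercounted. Triggering on Na⁺ removes its line, much as leak spoils the reversal. Chloride- and carbonate-rich grains keep their identifying clusters, whereas phosphate-rich ones apparently fall outside the class. More ion triggering in the outer region could therefore mimic depletion. On sparse evidence, pooling modes lowers the share nearly threefold, enough to explain a halving.

I'll tabulate subtype by mode in each region, then divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra, with exact binomial intervals. I'll argue for depletion only if the difference survives that recount.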